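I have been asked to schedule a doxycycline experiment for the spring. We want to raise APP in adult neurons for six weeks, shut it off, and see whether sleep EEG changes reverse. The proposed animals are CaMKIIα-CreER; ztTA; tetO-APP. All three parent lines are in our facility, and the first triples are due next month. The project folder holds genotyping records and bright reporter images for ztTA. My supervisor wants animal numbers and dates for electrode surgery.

Reversal only means something if APP rises first, and nothing in this folder shows that it will. Reporter images cannot vouch for a different driver and responder, because one failed step silences the whole chain. With neuronal CreER and tetO-APP, I should assume ztTA leaves APP at the endogenous level, despite its CAG promoter. We could implant an entire cohort and mistake absent transgene for absent effect.

My plan is therefore as follows.

1. I will request ROSA-LNL-tTA now as our default. It should give about two to three times endogenous APP, which may suit a circuit question.
2. I will pilot the complete cross, including the ztTA pups already coming. I need about four each of nontransgenics, responder-only mice, converter-plus-responder mice, untreated heterozygous triples and treated heterozygous triples.
3. I will induce at eight weeks with 180 mg/kg tamoxifen intraperitoneally on five consecutive days, then harvest two weeks later. Tolerability needs checking first, since this can kill roughly a tenth of young mice and about half of year-old ones.
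4. I will look for human APP with 6E10, including a known positive lysate so that blank lanes are interpretable.
5. I will quantify with Y188, using standards from 0.5 to 4 times endogenous. Fold expression is each APP/GAPDH ratio divided by the nontransgenic mean ratio, and 1 means there is nothing for doxycycline to suppress.
6. I will judge leak from APP in untreated triples, since a Cre reporter may leak differently.
7. If induced animals are blank, I will check stop-cassette excision and tTA transcripts, or simply change converters.

The case against ztTA is thin, and a colony-specific defect remains possible, so our pups deserve their blot. I will give my supervisor pilot dates today, and commit to cohort numbers and surgery once a complete cross expresses.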